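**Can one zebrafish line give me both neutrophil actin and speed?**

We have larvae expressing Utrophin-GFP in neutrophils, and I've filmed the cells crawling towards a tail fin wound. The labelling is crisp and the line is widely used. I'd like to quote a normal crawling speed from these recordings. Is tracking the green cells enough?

**Accepted answer**

First check whether the probe changes speed, which neither popularity nor appearance can tell you. In fly pupal fat body with Lsp2-Gal4, LifeAct-GFP is preferred because it leaves speed roughly unchanged, whereas Utrophin-GFP slows cells and GMA-GFP alters speed despite normal-looking actin. That ranking may not transfer to fish.

Track an independent red nuclear label in neutrophils of siblings with and without your probe, matching wounds and frame intervals. Calculate (speed with probe / speed without) − 1, with a confidence interval across larvae. Until then, describe your numbers as speeds of Utrophin-GFP-expressing cells.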